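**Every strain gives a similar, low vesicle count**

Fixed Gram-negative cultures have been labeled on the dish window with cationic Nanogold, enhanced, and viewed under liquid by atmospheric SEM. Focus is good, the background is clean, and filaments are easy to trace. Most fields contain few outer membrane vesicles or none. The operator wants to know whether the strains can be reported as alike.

Most people would first enhance for longer, but that still relies on surface labeling, which probably deposits too little metal on vesicles. Stain their lipid instead. In a fume hood, take the enhanced dishes through osmium tetroxide with ferricyanide and then thiocarbohydrazide for 20 minutes each, fresh osmium for 30 minutes, uranyl acetate overnight at 4 °C, and lead citrate for 2 minutes. Rinse with water after each, and recount. Support for this remedy is qualitative, so test a known overproducer with and without it before calling the strains alike.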